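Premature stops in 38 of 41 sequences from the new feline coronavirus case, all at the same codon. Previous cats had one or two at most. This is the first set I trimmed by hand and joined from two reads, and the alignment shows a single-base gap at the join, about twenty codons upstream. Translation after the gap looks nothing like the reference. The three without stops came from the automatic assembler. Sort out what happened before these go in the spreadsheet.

Those stops almost certainly come from a base lost during manual joining. A one-base deletion shifts the frame, scrambling the translation until it reaches the same stop each time. The three automatic assemblies being clean fits that explanation.

1. Open both chromatograms at the join for two or three affected sequences. Look for a base that is present in the traces but trimmed from your version, especially in a run of identical bases.

2. Reassemble all 41 from the untrimmed files with the automatic assembler, using the same settings as for the previous cats. Keep the hand-joined versions separately, and don't fill the gap from the reference.

3. Realign and translate. The gap and shared stop should disappear, and the downstream protein should match again. Check any remaining stops against their traces, since the frameshift could have hidden real ones.

If the reads barely overlap or are both poor at the join, resequence with an internal primer about 100 to 200 bases away. Only if clean traces in both directions show the base missing should you consider a real deletion, and I'd confirm that from a fresh RT-PCR.

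Enter the reassembled counts in the spreadsheet with a note of the correction. For future sets, translating each contig straight after joining will catch this immediately.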